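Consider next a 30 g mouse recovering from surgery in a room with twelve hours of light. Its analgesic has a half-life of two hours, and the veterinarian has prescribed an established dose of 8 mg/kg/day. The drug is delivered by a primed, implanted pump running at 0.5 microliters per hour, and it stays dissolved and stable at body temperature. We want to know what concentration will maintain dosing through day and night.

A short half-life produces daytime troughs when dosing depends on drinking, as with meloxicam in a water bottle, because mice drink chiefly after dark. This mouse has a pump, which supplies the drug at the same rate whether it is awake or asleep. We can therefore work from the daily total as usual. The mouse needs 8 × 0.030, or 0.24 mg per day, and the pump delivers 0.012 mL per day. Divide the first by the second, and fill the pump at 20 mg/mL.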